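Dear colleague,

A model told something false will often bend its other numbers until the data fit anyway. Virologists estimate how many genomes found an infection in a plant cell from how often two reporter colours coincide. Tell the model that unequal colours are equally common, and it explains the rare coincidences with too few founders.

Physiologists calibrating a voltage dye can likewise supply exaggerated sodium and chloride permeabilities. Their calculated voltage steps become too small, so the fit makes the dye too sensitive, and later responses are underestimated. Neither calculation complains. That brings me to your project.

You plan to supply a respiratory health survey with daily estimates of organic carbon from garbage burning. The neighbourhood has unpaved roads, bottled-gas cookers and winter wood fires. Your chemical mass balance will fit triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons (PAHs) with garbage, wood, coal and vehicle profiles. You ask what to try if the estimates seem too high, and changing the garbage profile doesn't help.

Changing a profile leaves your decision about which sources exist untested, and the free contributions will go on compensating for it. Your equivalent of equal colours or borrowed permeabilities is zero gas. Garbage can take up the slack, so the survey would be given overstated exposures. The virologists can free a share already in their equation, but you must supply a new profile.

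Add gas next, or better still from the start, with natural gas as a surrogate for the bottled fuel. Triphenylbenzene doesn't lock garbage in place. Removing gas worth 1–2% of the carbon can increase garbage by about half and cut unapportioned carbon with hardly a change in diagnostics, probably because replacing its PAHs takes much more carbon from other sources. The evidence is slim, so measure the shift by refitting each day without gas, and give the survey the gas-inclusive estimates with that sensitivity attached.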